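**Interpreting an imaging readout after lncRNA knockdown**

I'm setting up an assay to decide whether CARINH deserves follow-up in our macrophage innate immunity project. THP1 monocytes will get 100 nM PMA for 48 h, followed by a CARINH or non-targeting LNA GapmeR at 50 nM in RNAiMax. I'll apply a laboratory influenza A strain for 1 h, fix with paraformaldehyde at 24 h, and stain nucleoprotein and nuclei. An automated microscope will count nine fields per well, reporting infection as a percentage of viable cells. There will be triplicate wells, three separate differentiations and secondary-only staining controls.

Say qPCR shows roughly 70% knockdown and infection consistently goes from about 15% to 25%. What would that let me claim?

If this result later proved misleading despite clean controls, I'd look first at the GapmeR. Your qPCR shows that CARINH fell, but cannot show what else RNase H cut, and a non-targeting oligo doesn't share those sequence-specific effects. One unintended hit on an antiviral gene could produce a shift this large. That limits attribution from a single sequence, although CARINH's position beside IRF1 and the direction of your effect make an on-target explanation credible.

I'd look next at the denominator, since detached cells never get counted. However, turning 15% into 25% by cell loss alone means losing at least 40% of all cells, even if only uninfected ones go. That is an unlikely pattern, and your existing nuclear counts would expose it. Preferential death of infected cells after knockdown would instead shrink your effect.

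Finally, transfected oligos can stimulate innate sensing, so a more stimulatory control could lower baseline infection. With matched chemistry, dose and lipid, most of that should be shared, making it a less likely explanation.

You could claim that a GapmeR depleting CARINH by about 70% raises the nucleoprotein-positive fraction of PMA-differentiated THP1 cells at 24 hours by ten percentage points, or roughly 1.7-fold. That is consistent with CARINH helping to restrict influenza infection, and it justifies follow-up. It doesn't yet establish greater infectious virus output or an interferon mechanism. I'd start that follow-up with a second, non-overlapping GapmeR, then measure IRF1 and a few interferon-stimulated genes.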